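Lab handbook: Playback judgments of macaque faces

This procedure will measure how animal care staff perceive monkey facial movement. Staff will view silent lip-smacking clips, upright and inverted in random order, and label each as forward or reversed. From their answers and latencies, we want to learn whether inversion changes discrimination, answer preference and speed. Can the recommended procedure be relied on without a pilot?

1. Add a version with one orientation per block, counterbalancing order. With human talking faces, upright clips draw more "forward" answers and slightly quicker responses when mixed, but not evidently when blocked. Their discrimination advantage survives both.
2. Match recruitment, trial counts and exclusions, because practice or observer differences, rather than mixing, might explain that contrast.
3. Test the version-by-orientation interaction on bias and log latency. Gaps that reliably shrink are design-dependent.

The comparison's logic holds without a pilot. Whether macaque clips show the pattern is unknown, so run both versions before crediting face processing.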